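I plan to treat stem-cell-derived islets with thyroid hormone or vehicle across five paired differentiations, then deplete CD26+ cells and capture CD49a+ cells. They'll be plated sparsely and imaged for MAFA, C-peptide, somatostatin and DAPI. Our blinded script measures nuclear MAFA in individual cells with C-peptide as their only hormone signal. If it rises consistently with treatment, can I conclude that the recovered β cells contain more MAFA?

Whenever a population is collected by surface markers, I ask whether a change in its membership could masquerade as a change within its cells. That requires the collection rule to decide what gets measured, so that other lineages slip into the average.

It can happen in bulk assays after this sort, because δ cells sometimes come through with β cells. Labs' experiences vary, which is why such samples should be checked with insulin or C-peptide alongside somatostatin.

In your design, though, the beads only supply cells to the coverslip. Each cell's own hormone staining decides whether it is scored, so δ cells never enter the average. Summarise MAFA per sample and run your paired comparison. A consistent rise would support your conclusion.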